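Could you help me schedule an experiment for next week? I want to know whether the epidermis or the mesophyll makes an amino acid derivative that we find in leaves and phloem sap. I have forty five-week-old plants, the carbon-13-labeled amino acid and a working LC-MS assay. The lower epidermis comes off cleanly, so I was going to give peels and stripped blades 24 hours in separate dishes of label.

Change the order so that you feed first and peel last. In medium, epidermis can lose its product and seem to make none. Lupin peels lose nearly all their alkaloids within hours, though you would need to measure unlabeled product before and after incubation to know about your species.

1. Feed whole detached leaves continuously through the petiole. Try 5 mM label in water, and give controls unlabeled precursor.
2. Collect three or more leaves at 0, 6, 10, 18 and 24 hours. Keep the early harvests, because your compound travels.
3. Peel each leaf as you collect it and freeze both parts immediately. For mesophyll with some veins, freeze a stripped piece on a slide, upper side down, and scrape it.
4. Quantify labeled precursor and both forms of product, correcting for mass and an internal standard.
5. Look for an early lead in labeled product and in its share of total product that precursor supply cannot explain.
6. Check against rapid import by running quantitative PCR for pathway genes on fresh fractions, or by imaging early samples.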